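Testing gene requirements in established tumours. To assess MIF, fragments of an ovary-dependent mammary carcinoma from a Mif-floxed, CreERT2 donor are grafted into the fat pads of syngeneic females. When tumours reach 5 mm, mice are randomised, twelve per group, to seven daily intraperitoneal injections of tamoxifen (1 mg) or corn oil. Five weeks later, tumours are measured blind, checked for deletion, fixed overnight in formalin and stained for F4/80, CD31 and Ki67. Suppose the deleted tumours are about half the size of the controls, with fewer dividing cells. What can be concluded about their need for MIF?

The comparison assumes that tamoxifen does nothing to the tumour except activate CreERT2. An ovary-dependent mammary carcinoma, however, very probably grows in response to oestrogen, and tamoxifen and its metabolites antagonise the oestrogen receptor in this tissue. Seven 1 mg injections, roughly 40 to 50 mg/kg daily, are ample for a therapeutic effect and can also disturb the hosts' ovarian cycles. Drug clearance does not rescue the comparison, because metabolites linger and an early setback persists as a size difference. Halving the final volume requires the loss of only one doubling, which tamoxifen alone could readily cause. Lower Ki67 is also a characteristic antioestrogen response, although its persistence at five weeks is less certain.

Activated Cre can itself damage DNA and slow proliferation, and this too occurs only in the treated group. A brief pulse is less likely to explain a twofold difference than hormone blockade is, but it could contribute.

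Corn oil can inflame the peritoneum and affect macrophages, but both groups receive it, so it is unlikely to create the difference. Grafting and overnight fixation are likewise shared. Confirming deletion shows that recombination worked, without showing that it caused the slower growth.

No requirement for MIF can therefore be concluded, since smaller, less proliferative tumours are expected even if MIF is dispensable. Changes in F4/80 or CD31 would share the same ambiguity. The experiment needs comparable ovary-dependent CreERT2 tumours with wild-type Mif, given the same tamoxifen and oil regimens. Only a clearly larger tamoxifen effect in the floxed tumours would support a need for tumour-derived MIF. Because separately derived tumours can differ in hormone sensitivity, a cleaner test would delete Mif in the same tumour line without tamoxifen, for example with doxycycline-inducible Cre and matched induction controls.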